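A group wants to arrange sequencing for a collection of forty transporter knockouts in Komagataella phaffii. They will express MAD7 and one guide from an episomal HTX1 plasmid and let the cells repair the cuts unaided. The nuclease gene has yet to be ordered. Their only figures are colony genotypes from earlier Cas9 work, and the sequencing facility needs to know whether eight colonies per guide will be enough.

A colony becomes mutant only if the nuclease is made, enters the nucleus, cuts, and leaves a faulty repair. Call the overall probability p. For n independent colonies, the chance that all are unedited is (1 − p)^n, so the chance of success is 1 − (1 − p)^n. Eight colonies give about 15% if p is 0.02, and over 99% if p is 0.5.

Coding sequence influences production, and the nuclear localization signal influences entry. Both are shared by every plasmid, so a bad combination depresses all forty screens. Cas9 figures cannot supply p, because the SV40 signal that suits Cas9 usually leaves MAD7 near zero.

Therefore, replace SV40 with a C-terminal K. phaffii Set7 signal, and copy base for base a human-codon gene validated with it. Another human optimization could lower p severalfold.

This pairing is empirical and narrowly tested. Check it at GUT1 by scoring 40–70 colonies for poor glycerol growth and sequencing several. Then estimate p with several guides on a few transporters, which may edit far less readily, before booking the sequencing.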